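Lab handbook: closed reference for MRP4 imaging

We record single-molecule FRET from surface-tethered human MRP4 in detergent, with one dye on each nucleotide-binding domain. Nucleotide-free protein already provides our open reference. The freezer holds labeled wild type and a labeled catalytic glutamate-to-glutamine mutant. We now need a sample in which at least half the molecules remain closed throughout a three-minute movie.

Most people would reach for the mutant with ATP. However, closed structures show abundance, not persistence, and such mutants can reopen as quickly as wild type.

1. Prepare mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all with 5 mM Mg-ATP and saturating substrate, because either trap can fail.
2. Measure closed occupancy, since vanadate leaves some transporters mostly open.
3. Measure closed dwells in long, dim recordings. Bleaching truncates them, so use 1/τ_closed = 1/τ_observed − k_bleach.
4. Require τ_closed clearly above the untrapped value and above 260 seconds, which keeps half closed for three minutes.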